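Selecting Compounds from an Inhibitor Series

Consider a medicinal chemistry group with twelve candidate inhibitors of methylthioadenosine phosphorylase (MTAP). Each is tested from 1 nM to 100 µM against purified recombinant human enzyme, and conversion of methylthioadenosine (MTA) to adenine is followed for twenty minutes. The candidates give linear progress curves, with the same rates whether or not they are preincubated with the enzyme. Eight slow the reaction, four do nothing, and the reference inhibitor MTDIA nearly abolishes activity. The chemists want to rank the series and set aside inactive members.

Whether a short negative assay can be trusted depends on what is in the well. In cultures of living, MTAP-expressing cells, an inhibitor can appear inactive for six days and yet prove potent by day 12, possibly because the cells initially raise their MTAP levels. A negative growth result therefore requires about 12 days of treatment with added MTA.

Here the wells contain a fixed amount of purified protein. Nothing can synthesize more enzyme, and the signal reports catalysis directly, with no growth response to develop. Preincubation also makes no difference, so there is no sign of slow binding. The standard initial-rate analysis is appropriate.

1. Confirm that enzyme, MTA, phosphate, solvent and temperature were the same in all reactions.
2. Take the slope of each progress curve over the interval in which less than about a tenth of the substrate has been consumed.
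3. Subtract the slope of a blank without enzyme.
4. Divide each corrected rate, v, by the corrected solvent-control rate, v0.
5. For each active compound, fit v/v0 = 1/[1 + (I/IC50)^h], where I is the inhibitor concentration and h is the slope factor. If the IC50 approaches the enzyme concentration, use a tight-binding model instead.
6. Check solubility and interference with the detection signal, and repeat the measurements with fresh dilutions.
7. Rank the eight active compounds, stating the substrate concentrations. Record the other four as having IC50s above 100 µM under these conditions, and set them aside.

This ranking answers the chemists' question about inhibition of the enzyme. Running the reactions for days would only invite substrate depletion and loss of enzyme activity. Whether the best compounds restrain the growth of a particular cell line is a separate question for a later experiment.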